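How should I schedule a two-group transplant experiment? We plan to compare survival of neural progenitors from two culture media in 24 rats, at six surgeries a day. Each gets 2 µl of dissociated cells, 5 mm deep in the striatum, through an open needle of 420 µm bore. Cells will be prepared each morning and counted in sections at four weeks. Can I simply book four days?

That depends on whether delivery needs development time first. An open needle can pick up tissue as it sinks, pressing on whatever it carries. With a preorganised graft, such as an axon tract in hydrogel, this can collapse the structure before release, and you would need time to prepare and validate breakaway sheaths.

Dissociated cells have no lengthwise arrangement to lose, however, and an open needle is the standard way to inject them.

So book your four days. Put three rats from each group on each day, in random order, so that neither batch nor waiting time tracks the medium. Inject as usual, count blind, and include surgery day as a block in the analysis.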